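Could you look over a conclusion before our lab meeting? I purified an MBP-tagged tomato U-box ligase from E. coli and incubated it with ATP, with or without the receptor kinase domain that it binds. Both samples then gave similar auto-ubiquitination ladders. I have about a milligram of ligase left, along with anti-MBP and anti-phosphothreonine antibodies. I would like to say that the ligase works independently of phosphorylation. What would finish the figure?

That claim could dismiss a modification your ligase depends on. E. coli has Ser/Thr kinases, so both samples may have carried enough phosphate for activity from the start. How often this happens is unknown, so test your preparation.

Reserve some untreated ligase. Incubate another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, using a dose beyond which the phospho-signal stops falling. Handle a mock identically without enzyme. Repurify to remove the phosphatase, then give portions of the stripped ligase active or kinase-dead partner, with 0.2 mM ATP in kinase buffer, for one hour at 30°C.

Divide each sample's phosphothreonine signal by its MBP signal, and assay equal amounts for activity. Check that ubiquitinated kinase is not contributing to the ladder.

If signal and activity fall with phosphatase and return with active kinase, phosphorylation probably promotes activity. That recovery argues against handling damage. Call phosphorylation dispensable in this assay only if the ladder survives verified dephosphorylation.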